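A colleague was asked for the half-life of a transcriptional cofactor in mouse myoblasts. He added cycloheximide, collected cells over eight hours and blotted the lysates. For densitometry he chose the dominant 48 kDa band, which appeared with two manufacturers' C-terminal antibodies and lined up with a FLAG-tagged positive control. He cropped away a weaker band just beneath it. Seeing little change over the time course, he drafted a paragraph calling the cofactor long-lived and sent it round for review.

The stability claim should wait, because the time course may describe a different protein. Antibodies directed at the same terminus can share an off-target regardless of who sells them. FLAG can also add more apparent size than its mass explains, lifting the control into line with that off-target. The cofactor could be the band that was cropped away, and more time points would never reveal the mistake.

Return to the full images and list every plausible band. The most valuable next experiment is to compare parental myoblasts with knockout or knockdown cells at equal loading, after confirming depletion independently. Probe with both existing antibodies and one against the N-terminus. Include cells transfected with empty vector and with tagged and untagged cofactor, using the last as the guide to position. The band to measure should weaken with every antibody on depletion and run consistently with the untagged form. Either candidate might pass.

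Then quantify that band on unsaturated exposures, correct for loading and normalise to time zero. If decay is approximately exponential, fit the natural logarithm of the remaining fraction against time. With slope −k, the half-life is ln(2)/k. Meanwhile, describe the result as the behaviour of an unidentified 48 kDa band.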